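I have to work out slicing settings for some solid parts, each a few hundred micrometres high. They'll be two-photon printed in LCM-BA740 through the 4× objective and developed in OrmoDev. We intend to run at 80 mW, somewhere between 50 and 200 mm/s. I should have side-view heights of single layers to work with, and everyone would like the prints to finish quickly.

Those heights can't set my slicing, because they can suggest a step about five times too large. I'd risk finding squat or misshapen parts after development, or bare glass. Neither more power nor slowing down within my range would make that step work.

What counts is a developed stack. Steps of 30 µm or less keep such blocks intact, so I'll print full-height ones starting there and compare measured with designed height, watching for overshoot. I'll keep the largest step that gives a sound block of about the right height.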